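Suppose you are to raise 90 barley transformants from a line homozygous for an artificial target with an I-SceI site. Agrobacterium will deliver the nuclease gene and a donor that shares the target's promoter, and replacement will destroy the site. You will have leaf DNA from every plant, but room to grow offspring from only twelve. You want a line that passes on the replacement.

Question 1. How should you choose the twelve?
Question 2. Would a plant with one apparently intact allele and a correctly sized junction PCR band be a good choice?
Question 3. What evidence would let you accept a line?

Answer 1. Give the first places to junction-positive plants whose target amplicon fully or largely resists I-SceI. To find them, map your primers against all the transferred DNA, including marker and nuclease cassettes, to catch unintended binding. Amplify across the target with primers that recognize both original and replaced alleles. Digest beside a starting-line control that cuts completely, and score about 0, 50, 75 or 100% cut. Separately, amplify the junction with one primer outside the homology and one specific to the donor.

Expect about nine resistant plants among 90. They may have had unusually active nuclease, or may just have been cut early at any nuclease level. An oversized junction can mean donor inserted into donor or real targeting with a defective junction, so keeping such a resistant plant is an option if you can accept the defect. Half-cut plants fill any spare places.

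Answer 2. No. It looks like the ideal heterozygote, but in this system most or all such plants fail to transmit targeting. Some carry recombined donor integrated away from the target, which happens even without nuclease. Others never pass on the junction, possibly because they are chimeric.

Answer 3. You need inheritance and both ends, since some resistant plants also fail. One way is to self each candidate and screen about twelve offspring for loss of the original allele. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Confirm that amplifying across the target in those offspring gives only the donor-derived product. A junction that segregates independently of the target lies elsewhere. Then examine both ends, for example by DNA blotting and long-range PCR, because a heritable event with one correct junction can be rearranged on the other side. Accept a line only after both checks.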